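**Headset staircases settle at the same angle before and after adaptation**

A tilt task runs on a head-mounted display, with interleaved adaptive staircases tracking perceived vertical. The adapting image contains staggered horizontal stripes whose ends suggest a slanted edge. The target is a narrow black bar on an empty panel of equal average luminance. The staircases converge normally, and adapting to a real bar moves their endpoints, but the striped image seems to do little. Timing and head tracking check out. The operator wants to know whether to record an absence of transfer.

A tilt aftereffect reflects, in part, how closely the target's surroundings resemble the adaptor's, even when observers are told to ignore them. Going from stripes to an empty panel can therefore conceal transfer. The real-bar check involves no such change, so it neither validates the null nor corrects it when used as a divisor.

**Fix the target scene first.** Render stripes with the adaptor's orientation, thickness, spacing and luminance, on the same panel luminance and within the same aperture. Run them straight across without any stagger, midway between the adapting stripes' locations. Draw the bar over them.

**Rule out junctions.** Make a second scene with the stripes cut back from the bar. A corridor about 0.5° wide suits a 0.1° bar. Randomize the stripe ends by up to 0.3° to prevent an edge from forming.

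**Provide comparisons.** Use the empty panel and a scene of short vertical segments, both at the same mean luminance. Match the segments' summed length to that of the cut-back stripes, and scatter their positions so that gaps give no hint of slant.

**Measure each scene separately.** Run unadapted staircases for every scene, and counterbalance the adapted blocks. Fit the individual responses with P(clockwise) = 1/(1 + exp(−a(x − b))), with x as bar orientation. Subtract the scene's baseline b from its adapted b to cancel additive stripe biases. Compare matched and mismatched scenes within each wearer, expecting even matched transfer to fall well below the real-bar reference.

**Check other explanations.** Include trials away from convergence to estimate a, since a shallower slope suggests a harder task. If feasible, cross two backgrounds between adaptor and target. Similarity favors both matching pairs, whereas salience favors a conspicuous adaptor with a faint target.

The evidence is limited and the transfer gain is known for black bars, so pilot it on your headset, especially with other contrasts or polarities.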